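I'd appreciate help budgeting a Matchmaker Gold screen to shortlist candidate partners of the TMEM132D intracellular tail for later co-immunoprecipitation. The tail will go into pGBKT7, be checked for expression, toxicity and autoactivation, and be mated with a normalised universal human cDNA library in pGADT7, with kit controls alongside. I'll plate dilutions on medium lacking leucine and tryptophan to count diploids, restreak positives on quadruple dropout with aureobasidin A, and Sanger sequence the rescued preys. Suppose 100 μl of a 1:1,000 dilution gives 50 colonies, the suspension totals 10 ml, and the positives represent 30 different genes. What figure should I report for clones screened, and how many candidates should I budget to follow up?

Medium lacking leucine and tryptophan counts diploids carrying both plasmids, which is the right measure of clones screened: 50 ÷ 0.1 ml × 1,000 × 10 ml gives 5 × 10⁶, comfortably above the usual million minimum.

Some preys may activate the reporters without bait or be out-of-frame oddities. That would matter if you were claiming interactions, but you are shortlisting, and co-immunoprecipitation provides the independent test. Your sequencing will reveal reading frames, and the routine retest against empty pGBKT7 is cheap and can only shorten the list. Report about 5 million clones screened, and budget for 30 candidates, one per gene.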